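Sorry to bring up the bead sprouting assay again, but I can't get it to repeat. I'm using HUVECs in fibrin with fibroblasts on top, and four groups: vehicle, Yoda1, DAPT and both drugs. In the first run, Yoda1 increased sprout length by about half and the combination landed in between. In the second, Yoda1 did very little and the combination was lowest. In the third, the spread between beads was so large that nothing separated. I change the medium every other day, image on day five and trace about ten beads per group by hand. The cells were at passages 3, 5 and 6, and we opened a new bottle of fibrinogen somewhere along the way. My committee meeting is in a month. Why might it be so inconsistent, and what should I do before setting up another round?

My best bet is that ten beads per group is too few for such a variable assay, with passage adding real drift. HUVECs often sprout less well by passage 5 or 6. The fibrinogen comes next, since lots differ in clottable protein, followed by uneven bead coating or tired fibroblasts.

Before repeating, run one vehicle-only pilot comparing early and late passage cells in old and new fibrinogen, borrowing a proven lot if yours is gone. Use 2 to 2.5 mg/mL clottable protein. Within a week you should see which matters. Meanwhile, retrace your images blind and check whether the vehicle groups worsened across runs.

Then run three overlapping experiments from separate thaws at passage 3 or 4, with one batch each of fibrinogen and fibroblasts. Embed only well-coated preparations and measure about 30 beads across at least three wells per group, excluding any touching the plastic or each other. Renew the drugs daily with matched DMSO, and treat each experiment as one replicate. Count sprouts too, because DAPT alone tends to increase their number, which complicates the combination.

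If the pilot is still noisy, test whether DAPT blocks Yoda1 induction of HES1 and HEY1 in monolayers. That, with the three runs plotted separately, would give your committee something solid to discuss.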